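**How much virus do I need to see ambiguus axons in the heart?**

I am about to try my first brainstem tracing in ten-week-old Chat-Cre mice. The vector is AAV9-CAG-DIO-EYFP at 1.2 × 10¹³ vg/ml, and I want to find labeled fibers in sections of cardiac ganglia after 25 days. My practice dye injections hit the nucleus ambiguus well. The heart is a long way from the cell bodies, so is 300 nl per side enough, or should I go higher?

Go much lower. You are proposing 3.6 × 10⁹ vector genomes per side, and around a twentieth of that is a sensible start. Mice given AAV in this part of the medulla can recover nicely and then become suddenly ill two to three weeks later, ahead of your day 25.

Put 1 µl of virus into 9 µl of chilled sterile PBS. Inject only the right nucleus, using 50 nl at each of three points about 300 µm apart from front to back. Leave the tip in for five minutes per point. That totals 1.8 × 10⁸ vg.

The toxicity is a practical observation with no dose-response curve behind it, so run a couple of mice to day 25 first. Weigh them and watch their breathing and activity daily, with humane endpoints already decided. Cut the dose if they worsen late.

To see the fibers, use anti-GFP, anti-PGP9.5 for the ganglia, and 0.1% Sudan Black. Also check that the dorsal motor nucleus of the vagus is unlabeled, because it expresses Cre in your mice and projects to the heart too.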